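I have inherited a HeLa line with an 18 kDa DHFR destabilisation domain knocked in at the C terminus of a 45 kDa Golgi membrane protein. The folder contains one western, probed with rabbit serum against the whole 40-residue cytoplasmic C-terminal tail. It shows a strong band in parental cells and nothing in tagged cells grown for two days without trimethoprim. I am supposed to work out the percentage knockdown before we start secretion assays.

Nothing in this folder shows that the serum can see the fusion. All 40 residues are still there, but a serum against a short tail may be dominated by very few epitopes. If they need the free carboxyl end, the tag has destroyed them, and SDS will not bring them back. I could get this empty lane with no degradation at all. Such failure has been reported, though its frequency is unknown and the mechanism unproven, so I need to test our serum.

1. I will get an antibody against a region away from the tail. Anti-tag would also reveal the fusion, but would miss any untagged protein.
2. I will grow parental and tagged cells with and without trimethoprim, run replicate blots, and probe one with each antibody.
3. Before interpreting any loss, I need a band near 63 kDa in tagged cells with trimethoprim. Everything rests on this lane. If only the new antibody finds it, our serum is blind to the fusion and serves only to check for leftover native protein. If both find it, either will do. If neither does, expression is unconfirmed.
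4. With an antibody that passes, I will calculate depletion in tagged cells as 1 − (signal without trimethoprim / signal with trimethoprim), using loading-normalised signals in the linear range.
5. I will dilute the stabilised tagged lysate to find the detection limit. Diluting parental lysate would only tell me how well I detect native protein.
6. I will inspect smaller bands, since cleavage could free part of the protein from its degron. Fragments that shift relative to parental cells still carry the tagged end.

The domain may turn out not to regulate this protein at all. The secretion assays can wait until I have seen a fusion band and watched it fall.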